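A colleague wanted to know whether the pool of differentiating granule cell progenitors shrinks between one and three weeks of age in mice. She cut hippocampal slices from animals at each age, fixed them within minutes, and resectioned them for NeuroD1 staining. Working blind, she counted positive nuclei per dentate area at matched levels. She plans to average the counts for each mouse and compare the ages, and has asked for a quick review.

Her plan is sound. NeuroD1 becomes misleading when it is measured as bulk mRNA in slices kept in culture, where it can stay level despite a steep fall in granule cell production. Her tissue was fixed within minutes of cutting, so the stained nuclei reflect the living animal, where NeuroD1 remains a valid cellular marker of differentiating progenitors. She should go ahead, apply the same counting criteria throughout, and compare ages with each mouse as one replicate. The result can be reported as the density of NeuroD1-positive differentiating cells.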